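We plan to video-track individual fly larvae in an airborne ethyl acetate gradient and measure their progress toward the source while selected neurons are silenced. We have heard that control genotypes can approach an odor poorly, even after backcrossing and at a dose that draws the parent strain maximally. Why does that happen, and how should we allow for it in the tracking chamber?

The cause is unsettled. The active silencer strain may impair attraction without any driver, but residual background or batch differences could also explain it. The deficit is known from larval choice tests with 1% propionic acid and UAS-TNT on w1118, so check your chamber by tracking the controls beside the parent strain. Keep the dose if they match. Otherwise, try higher doses and take the lowest that clearly attracts every control. Attribute poor navigation to silencing only when silenced larvae underperform both the driverless active line and the driver with inactive silencer.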